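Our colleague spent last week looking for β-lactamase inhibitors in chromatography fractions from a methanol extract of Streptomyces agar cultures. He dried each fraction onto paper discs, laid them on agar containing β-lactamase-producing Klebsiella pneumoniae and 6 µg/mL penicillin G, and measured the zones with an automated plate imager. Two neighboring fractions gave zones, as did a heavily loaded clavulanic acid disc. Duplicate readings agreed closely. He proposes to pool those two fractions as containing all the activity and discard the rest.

The two fractions are worth pursuing, but the others should be kept until they have been tested with more penicillin. Discs depend on the same biology as culture plugs. At 6 µg/mL, a weak or dilute inhibitor may produce no clearing, probably because the enzyme that remains active still protects the bacteria. At a higher dose, that partial inhibition can be enough to stop growth. An imager cannot measure a zone that never forms, and neither close duplicates nor a heavily loaded standard establish sensitivity to faint activity.

He should first pour matched seeded plates at 0, 6 and 60 µg/mL, using 0, 10 and 100 µL of a 60 mg/mL penicillin G stock per 100 mL of agar. Every fraction should go onto all three at the same loading. He should include dried solvent-only discs and a dilution series of clavulanic acid to provide weak controls.

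After incubation, he should inspect the high-dose lawn for confluence and make sure the solvent discs are inactive. If growth is patchy, he should titrate the penicillin and take the highest level that leaves a uniform lawn.

He can then compare the images. A fraction that clears at both doses, but not without penicillin, is a candidate. One that clears only at 60 µg/mL may hold a weaker inhibitor or a smaller amount of the same one. Clearing on the penicillin-free plate signals an antibiotic, which may hide an inhibitor, and his original two fractions need this check too. Fractions blank throughout should be described as "not detected" at the stated loading and doses.

Finally, he should confirm that candidates block nitrocefin hydrolysis by cell-free indicator extract, against a solvent control, before deciding what to pool.

The choice of 60 µg/mL rests on limited experience with plugs. His diluted standards will show whether it improves detection on discs.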